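**Comparing separation cards between groups**

DNA from ancient tooth plaque can match a well-known gum bacterium while actually belonging to its sister species. Because the sister is commoner in old samples, differences between the two masquerade as evolution in one. Any comparison can mislead in this way when its groups draw on different subpopulations.

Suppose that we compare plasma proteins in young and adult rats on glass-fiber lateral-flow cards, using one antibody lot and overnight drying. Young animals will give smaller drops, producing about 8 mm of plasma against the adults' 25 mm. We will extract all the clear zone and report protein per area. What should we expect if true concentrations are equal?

The groups contain different proportions of near and far material, so each average will lean toward whichever dominates it. Plasma beside the red cells corresponds to the overrepresented sister species. With human blood, its first 5 mm can yield nearly twice as much per area, for unknown reasons. Suspect falsely high values in the young, although rats and short zones need testing.

1. Load equal volumes, sufficient for over 20 mm of plasma.
2. Map consecutive 5 mm sections on triplicate cards from at least two animals.
3. If the profile agrees, discard the first 5 mm and extract 5 to 20 mm as one piece.
4. Normalize shared card-to-card offsets to total protein, keeping raw values for the age comparison.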